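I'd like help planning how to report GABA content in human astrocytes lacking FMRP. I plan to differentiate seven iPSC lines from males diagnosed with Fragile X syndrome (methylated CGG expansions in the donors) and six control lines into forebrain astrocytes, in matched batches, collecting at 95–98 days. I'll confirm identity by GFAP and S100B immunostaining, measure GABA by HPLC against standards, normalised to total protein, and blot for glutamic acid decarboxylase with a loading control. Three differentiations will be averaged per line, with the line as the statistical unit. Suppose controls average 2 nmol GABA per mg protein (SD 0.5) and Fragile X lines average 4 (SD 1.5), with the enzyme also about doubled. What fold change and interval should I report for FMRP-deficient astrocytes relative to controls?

The ratio of means is 4/2, or 2.0. Its standard error on the log scale is approximately √(0.375²/7 + 0.25²/6), or 0.175, giving a 95% interval of about 1.4 to 2.9 with roughly ten degrees of freedom.

However, the groups are defined by donor diagnosis, and nothing in the plan measures FMRP. Silencing usually survives reprogramming, but donors are often mosaic, and a clone can carry a contracted or unmethylated allele that expresses protein. Across seven lines, an exception is a realistic possibility that GFAP and S100B would not reveal.

If one line expressed FMRP and had control-level GABA, the other six would average 4.3 nmol/mg, or about 2.2-fold. Two such lines would make it 2.4-fold. The increase would survive, but the estimate and interval would change, since those lines would also inflate the spread.

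The supportable report is 2.0-fold (95% CI about 1.4 to 2.9) for Fragile X-derived astrocytes. A figure for FMRP-deficient astrocytes requires blotting every line for FMRP, using the lysates already planned. If all seven are negative, the same numbers apply. Otherwise, expressing lines should be reported separately, selected by FMRP status alone, and the ratio and interval recalculated.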